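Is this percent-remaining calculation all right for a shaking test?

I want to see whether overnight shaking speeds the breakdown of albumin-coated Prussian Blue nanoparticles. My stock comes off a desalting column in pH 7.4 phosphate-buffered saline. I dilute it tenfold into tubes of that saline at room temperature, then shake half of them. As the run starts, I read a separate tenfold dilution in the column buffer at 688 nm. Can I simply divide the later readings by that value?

Yes, that reference is suitable.

A separate stock dilution becomes misleading when the reference and samples are at different pH values. In particular, moving these particles from water into pH 7.4 buffer reversibly shifts their band toward the blue and lowers it by about a fifth within seconds, which can be mistaken for degradation. Your particles leave the column in the same saline, at the same pH, that you use for both reference and test. Any such shift has already happened, and dilution should cause no appreciable further step.

You can carry on as planned:

1. Blank with particle-free saline at room temperature.
2. Prepare the reference and test tubes from the same well-mixed stock, pipetting carefully so their starting concentrations match.
3. Read the reference as the run begins and keep that number. Don't replace it with a reading the next morning, because that dilution will have aged too.
4. Measure shaken and unshaken tubes at the same elapsed times, always at 688 nm and with the same path length. Keep them capped between readings to limit evaporation.
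5. Compute percent remaining as 100 × A(sample, time t) / A(reference, start), with the blank subtracted from both.
6. Confirm that the pH has stayed at 7.4, then compare the two groups, taking the spread between replicates into account.

Do not add any allowance for a pH-related drop, as that would inflate your result. The unshaken tubes show ordinary loss in saline, and any extra decline in the shaken tubes estimates the effect of agitation.

Look for haze, foam or deposits before interpreting that difference. Absorbance is a proxy for intact material, and aggregation or sticking to the tube can also change it. Your percentages describe what happened from the start of the run and will not reveal any earlier loss in the stock.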